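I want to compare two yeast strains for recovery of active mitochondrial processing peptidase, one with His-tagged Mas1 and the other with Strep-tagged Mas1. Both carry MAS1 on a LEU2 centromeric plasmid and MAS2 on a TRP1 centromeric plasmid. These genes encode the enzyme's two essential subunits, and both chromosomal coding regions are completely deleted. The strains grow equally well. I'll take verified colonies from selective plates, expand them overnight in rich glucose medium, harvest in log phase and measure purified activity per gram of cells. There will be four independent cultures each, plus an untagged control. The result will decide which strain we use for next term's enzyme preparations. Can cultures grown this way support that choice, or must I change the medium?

Rich medium removes the leucine and tryptophan selection, so let's see what happens to a cell that drops a plasmid. Centromeric plasmids do get lost, perhaps in a percent or a few of divisions. Ordinarily those cells would keep multiplying and dilute your yield, possibly more in one strain than the other.

But here, losing the LEU2 plasmid means losing the only MAS1, and losing the TRP1 plasmid means losing the only MAS2. Both are essential, so the cell might manage a few divisions on inherited enzyme and then stop. The genes themselves keep the selection going, whatever the medium. You'd expect a small, steady fraction of such cells, with no way for them to take over.

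Could a cell escape by repairing its chromosome from the plasmid? The coding regions are completely deleted, so there's no untagged copy to restore. Recombination through flanking sequence would be rare, would bring little advantage, and couldn't amount to much in one overnight expansion from a verified colony.

Then there's glucose, which represses mitochondrial development and might lower the absolute yield. Still, the peptidase is needed during fermentation too, and both strains get the same medium, grow equally well and are harvested in log phase. So a gram of cells should mean much the same for each.

What about the purifications treating the tags differently? They may well, and one tag may also affect activity, but recovering active enzyme is exactly what you're choosing on. Biotin from rich medium can compete with a Strep tag, though most leaves with the spent medium, and any remaining cost belongs to preparing enzyme this way. The untagged control shows activity recovered without a tag, and four independent cultures show whether the gap exceeds preparation-to-preparation scatter.

So these cultures can support your choice. Keep the rich glucose medium and run the comparison as planned.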